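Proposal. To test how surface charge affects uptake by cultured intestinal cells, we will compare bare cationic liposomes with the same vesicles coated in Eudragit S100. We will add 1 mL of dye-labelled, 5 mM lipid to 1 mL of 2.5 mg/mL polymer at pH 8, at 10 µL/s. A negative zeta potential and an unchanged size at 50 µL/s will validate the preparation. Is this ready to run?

Review. My concern is that the preparation carries particles from one sign to the other a few at a time. Those that have crossed over can bind those that have not, so coating competes with clumping.

Here the first liposomes acquire negative S100 and probably gather up the positive ones that follow. Cells would then receive single vesicles in one arm and clusters in the other, and an effect of size could be credited to charge. Both validation criteria could still be met, since zeta potential barely responds to addition rate, and 10 and 50 µL/s can cause indistinguishable aggregation.

Before accepting that rate makes no difference, extend the comparison to 250 µL/s and a single fast injection, in replicate. Keep the polymer in excess in the receiving vial, on ice, and stir at 1000 rpm for 30 minutes. Adopt whichever reproducibly stays nearest the bare vesicles in size and polydispersity, and inspect it by electron microscopy. Remaining aggregates could reflect insufficient polymer, but raising it is not always beneficial, so test a lower concentration alongside a higher one.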